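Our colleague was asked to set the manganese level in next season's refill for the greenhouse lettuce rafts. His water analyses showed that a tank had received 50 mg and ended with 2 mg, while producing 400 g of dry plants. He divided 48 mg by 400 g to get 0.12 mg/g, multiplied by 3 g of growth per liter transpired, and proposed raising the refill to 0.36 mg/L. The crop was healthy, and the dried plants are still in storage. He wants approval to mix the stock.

The stock should wait, because 0.12 mg/g was never measured in a plant. It assumes that the lettuce contains all 48 mg that left the water. With manganese, the share missing from the crop can be nothing or more than half, even when the supply is chelated, pH is controlled and other nutrients balance. His figure is a ceiling and could be double the true concentration. That spread also rules out a standard deduction.

He should send the stored material for analysis, weighing young leaves, mature leaves and roots separately. Summing each dry mass times its concentration gives uptake, and dividing by total dry mass gives the whole-plant concentration. Any part of the 48 mg left over should be recorded as unaccounted for, with none credited to roots beyond what their analysis shows.

He can then choose a tissue target and multiply by 3 g/L, which suits greenhouse lettuce at ambient carbon dioxide. A target of 0.05 mg/g, for example, would give 0.15 mg/L. An increase is justified only if the tissue shows a need, since a nearly exhausted tank can carry well-supplied plants.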